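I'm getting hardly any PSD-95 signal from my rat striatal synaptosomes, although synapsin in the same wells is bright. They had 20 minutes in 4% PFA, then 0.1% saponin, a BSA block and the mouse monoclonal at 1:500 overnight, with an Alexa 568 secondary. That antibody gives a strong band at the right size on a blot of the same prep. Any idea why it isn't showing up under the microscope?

Most likely the antibody can't reach its epitope. The postsynaptic density is tightly packed, PFA crosslinks it further, and saponin does little to open it. Synapsin is much more accessible, and a blot displays denatured protein, so both can look excellent while PSD-95 stays dark.

I'd fix attached synaptosomes in 2% PFA for 10 minutes, quench with 100 mM glycine, and permeabilize with 0.2% Triton X-100 for 10 minutes. Alongside that, try methanol at minus 20°C for 5 to 10 minutes instead of PFA, which often reveals PSD-95 at some cost to morphology. Include your current protocol and test each at 1:100 and 1:500. If you only have fixed material, try Triton first, then 10 mM citrate at pH 6 for 10 to 20 minutes at about 80°C, watching for particle loss.

The next possibility is that your monoclonal works only on denatured protein. If it also fails on methanol-fixed cultured neurons, or has no record in immunofluorescence, switch to clone K28/43, which is widely used for staining. If you already have that clone, masking or the secondary is more likely.

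Check the secondary in the same run by giving one well a reliable mouse primary of the same isotype. That tests the 568 imaging channel too. Read the vial first, because an IgG1-specific secondary will miss an IgG2a such as K28/43.

Less likely, few of the terminals on the glass have retained their postsynaptic partner, since the blot also counts free densities and material that never attached. Homer1 staining will test this. Puncta beside synapsin mean that the densities are there, and Homer1 then makes a good fallback marker. If it is absent too, try gentler homogenization and plate fresh P2.

When it works, expect small spots at the edge of only some synapsin particles. Striatum contains many GABAergic and dopaminergic terminals without a PSD-95 partner, so a cortical prep makes a handy positive control.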